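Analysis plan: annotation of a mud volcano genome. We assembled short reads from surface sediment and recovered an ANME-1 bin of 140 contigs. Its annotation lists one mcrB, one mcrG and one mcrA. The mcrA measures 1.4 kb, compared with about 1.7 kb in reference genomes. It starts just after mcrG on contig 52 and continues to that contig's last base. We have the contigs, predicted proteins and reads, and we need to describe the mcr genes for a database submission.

Start by placing the short gene relative to mcrG and the contig end, because its position decides how to read its length. Here it follows mcrG directly and runs off the contig. It is the operon copy, cut short where the assembled sequence stops.

A 1.4 kb mcrA needs more investigation when it lies apart from mcrBG with flanking DNA on both sides. In some ANME-1 genomes, such a gene is a second, truncated copy between XerC/XerD-type integrases, while the operon copy survives only as an uncalled fragment at a contig end. That situation calls for inspecting the neighbors and searching the raw DNA after mcrG. In our bin, the annotated mcrA already occupies that DNA, so ordinary treatment as a partial gene is appropriate.

1. Record the coordinates and strand of mcrB, mcrG and mcrA on contig 52.

2. Align the translated mcrA to a full-length ANME-1 McrA to confirm its identity and record which residues are covered. The missing portion should be the C-terminus.

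3. Map the reads and perform the routine bin checks, confirming that the contig's coverage and taxonomic affiliation agree with the rest of the genome.

4. Mark the coding sequence as partial at its 3′ end. Submit only the assembled bases, without filling in the remainder from a reference.

5. Describe the locus as an mcrBGA operon whose mcrA is incomplete at a contig boundary.

The submission will state that one mcrA was recovered, with the usual qualification that a draft genome can lack some genes. It will not describe the protein as naturally shortened, since the contig boundary accounts for the missing length.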